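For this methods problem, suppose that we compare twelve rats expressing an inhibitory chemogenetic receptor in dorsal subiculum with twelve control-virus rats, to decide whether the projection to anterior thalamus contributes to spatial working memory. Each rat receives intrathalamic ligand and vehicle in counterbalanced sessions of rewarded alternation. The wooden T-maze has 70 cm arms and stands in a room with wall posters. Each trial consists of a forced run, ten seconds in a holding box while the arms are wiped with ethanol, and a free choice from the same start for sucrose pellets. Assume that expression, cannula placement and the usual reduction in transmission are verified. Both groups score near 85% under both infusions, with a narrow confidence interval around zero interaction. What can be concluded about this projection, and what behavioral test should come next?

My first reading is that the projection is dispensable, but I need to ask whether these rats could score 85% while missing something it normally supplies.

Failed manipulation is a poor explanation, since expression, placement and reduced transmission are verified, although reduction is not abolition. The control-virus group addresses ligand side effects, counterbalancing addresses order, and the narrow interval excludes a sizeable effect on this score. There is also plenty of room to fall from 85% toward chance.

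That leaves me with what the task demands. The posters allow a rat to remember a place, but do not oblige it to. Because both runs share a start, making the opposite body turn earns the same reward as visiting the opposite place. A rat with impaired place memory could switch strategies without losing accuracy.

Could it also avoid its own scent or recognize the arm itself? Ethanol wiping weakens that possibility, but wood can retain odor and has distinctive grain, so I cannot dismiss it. Which alternative should I remove, then? The design alone cannot tell me, but limited experimental evidence suggests that rats make poor use of their last turn once they are picked up between runs. That leaves the look, feel and residual smell of the arms as my main concern, and neither more wiping nor a longer delay would remove them all.

For now I conclude only that inhibition has little effect while those cues are available. The projection may still contribute to spatial working memory.

To find out, I would run a rotatable cross maze as a T, turning it 90° or 180°, clockwise or counterclockwise at random, while the rat waits. Whichever arm then faces south would be the start, and the pellet would lie on the unvisited side of the room. Recognizing a piece of wood would no longer predict reward. I would familiarize the rats over four or more drug-free sessions, then repeat the counterbalanced infusions on standard and rotated versions with equal delays.

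I expect, with moderate confidence, that ligand will impair only receptor-expressing rats under rotation. I would call the deficit specific to rotation only if the interaction differs reliably between versions.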